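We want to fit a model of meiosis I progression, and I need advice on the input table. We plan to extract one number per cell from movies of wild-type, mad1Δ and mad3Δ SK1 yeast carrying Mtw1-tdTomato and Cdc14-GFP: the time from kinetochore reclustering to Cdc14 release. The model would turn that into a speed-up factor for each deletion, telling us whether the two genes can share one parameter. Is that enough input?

No, because that number would hide the difference you are testing for. In SK1 meiosis I, mad1Δ takes longer than wild type to go from reclustering to kinetochore splitting, yet reaches Cdc14 release sooner, often before splitting. The mad3Δ mutant has neither the delay nor the reversal. Your totals would make both mutants look simply fast.

Give the model two stages. The first is splitting time minus reclustering time, which your planned movies can supply. The second is metaphase I, from splitting to anaphase onset. Plot release time minus splitting time for each cell, but treat negative values as reversed events, and never fit them as durations or round them up to zero.

Release can end the second stage in wild type and mad3Δ. For mad1Δ, try bulk Rec8 loss, which works in mad2Δ but still needs validating in your mutant. Image Rec8-GFP sister strains with Mtw1-tdTomato, including wild type, and confirm that loss follows splitting and matches poleward kinetochore separation.

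Give mad1Δ its own first-stage parameter now, and fit its metaphase I once Rec8 passes.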